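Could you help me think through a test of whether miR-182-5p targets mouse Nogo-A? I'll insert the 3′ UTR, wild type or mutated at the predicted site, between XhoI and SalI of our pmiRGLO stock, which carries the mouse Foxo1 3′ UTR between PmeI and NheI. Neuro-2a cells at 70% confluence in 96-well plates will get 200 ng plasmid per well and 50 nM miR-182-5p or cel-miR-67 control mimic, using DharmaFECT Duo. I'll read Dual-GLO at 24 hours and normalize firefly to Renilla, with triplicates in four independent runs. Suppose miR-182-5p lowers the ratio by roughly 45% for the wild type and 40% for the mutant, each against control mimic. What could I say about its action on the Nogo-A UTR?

One possibility is that the mimic affects the luciferases, their promoters or cell health. The control mimic and Renilla normalization remove much of this, and a residual effect as large as 40% is unlikely from the bare backbone.

This stock, however, is not bare. XhoI and SalI lie downstream of PmeI and NheI, so the cloning leaves the Foxo1 3′ UTR in place. Both firefly transcripts will carry Foxo1 followed by Nogo-A. Foxo1 is an established miR-182 target with a conserved site, which could readily produce 40% repression in both constructs. The remaining ratios, 0.55 and 0.60, imply only about 8% further repression from the Nogo-A site, which is within typical assay variation and measured in an artificial, already repressed transcript.

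The result would therefore say essentially nothing about the Nogo-A UTR. The shared drop most likely comes from Foxo1, and it would neither demonstrate targeting, indicate a second Nogo-A site, nor exclude the predicted one. Both UTRs should be recloned into empty pmiRGLO, or Foxo1 excised, with the constructs confirmed by sequencing. Empty vector should be run as the negative control and the present Foxo1 stock as a positive control. Wild-type repression that is relieved by the mutation would then support direct targeting.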